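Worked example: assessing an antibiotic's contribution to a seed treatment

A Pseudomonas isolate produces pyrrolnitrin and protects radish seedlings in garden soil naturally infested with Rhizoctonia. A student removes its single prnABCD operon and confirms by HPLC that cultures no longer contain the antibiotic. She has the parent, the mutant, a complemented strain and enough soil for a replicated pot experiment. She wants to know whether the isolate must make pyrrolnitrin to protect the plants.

Begin by asking what the mutant can still do. When only the first gene of a pathway is removed, the later enzymes may finish the product from an intermediate released by roots, other microbes or organic matter. Absence of the product in culture then does not establish its absence in soil, and a downstream deletion and precursor feeding are needed.

This student's deletion removes all four enzymes leading from tryptophan to pyrrolnitrin. No downstream step remains to use an imported intermediate, so the ordinary knockout comparison is appropriate.

1. Decide beforehand how large a loss of protection would matter, and choose enough pots to detect it.
2. Grow the three strains under the same conditions, wash the cells and adjust them to equal density. Coat the seeds, and treat a control batch with buffer alone.
3. Sow into thoroughly mixed soil and randomize the pots within blocks. Give each pot its own saucer so that drainage cannot carry bacteria between treatments.
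4. Score disease on a preset day without knowing the treatments. Use the pot as the unit of replication.
5. Count each inoculant on the roots, since poor establishment can reduce protection by itself.
6. Confirm that the parent protects relative to buffer. Then estimate the difference between mutant and parent, with a confidence interval, allowing for blocks.
7. Repeat with fresh cultures and read the results together.

If the mutant colonizes normally but protects less, and complementation restores protection, conclude that pyrrolnitrin production contributes. If the mutant protects as well as the parent, with an interval that excludes the loss chosen in step 1, conclude that the isolate does not need to make pyrrolnitrin in this setting. A wide interval calls for more replication. Any conclusion applies to the soil, host and conditions tested.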